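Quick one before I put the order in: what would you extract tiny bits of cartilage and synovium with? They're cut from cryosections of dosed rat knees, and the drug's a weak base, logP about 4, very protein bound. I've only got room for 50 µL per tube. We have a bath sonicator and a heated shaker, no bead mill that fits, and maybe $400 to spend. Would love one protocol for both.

I'd use acidified 80% methanol with a little salt for both. Methanol releases the drug from protein, while acid and ammonium ions help free a base from cartilage's negatively charged proteoglycans. Order LC-MS grade methanol, formic acid, ammonium formate and tightly sealing low-bind tubes, which should fit your budget. Sections are thin enough that you won't need a mill.

Spin the pieces down, add 10 µL of 100 mM ammonium formate with 2% formic acid, and let them soak for 10 minutes, since cartilage shrinks in strong solvent. Add 40 µL of methanol containing your internal standard, sonicate for 15 minutes, and shake for an hour at 40 °C and about 1,000 rpm. Cool, spin at top speed for 10 minutes, and take off 40 µL. Dilute with water only as far as peak shape requires, keeping about 40% methanol or more so the drug stays off the plastic. Make your standards in blank tissue extract.

Try it on spare dosed tissue first, because spiked drug comes off too easily to prove recovery. Briefly rinse the pellet and extract it again. If that yields less than about 10% of the first extract, one round should do.

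If it yields more, or you want to check for trapped drug, digest the pieces in 10 µL of 1 mg/mL proteinase K in 50 mM ammonium bicarbonate at 56 °C for two hours or until dissolved, then add 40 µL of acidified methanol. This also suits both tissues, so I'd add a small vial to the order. Run a spiked control to confirm that the drug survives.

Keep the sections unfixed and unstained, since washes strip out drug, and record their area and thickness before extracting, as the pieces will be too small to weigh. If you'll compare cartilage with synovium, check each against a hand-ground homogenate of that tissue from the same rats (the other knee, if dosing was systemic). Losses before extraction can differ between tissues, and neither the internal standard nor re-extraction will show them.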